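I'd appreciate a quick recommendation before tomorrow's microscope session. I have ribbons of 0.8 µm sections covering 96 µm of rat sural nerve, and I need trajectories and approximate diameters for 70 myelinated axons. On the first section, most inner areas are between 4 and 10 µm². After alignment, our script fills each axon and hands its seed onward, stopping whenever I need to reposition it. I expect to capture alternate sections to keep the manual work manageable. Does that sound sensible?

Capture and trace all 120 sections. By d = 2√(area/π), your axons are about 2.3–3.6 µm across, below the roughly 4 µm size where seeds readily miss after slight wandering or misalignment. Doubling the gap more than doubles stops per image, so you would save microscope time but face around a third more corrections overall. That figure is not established for every nerve or script. Before omitting anything, trace a representative group over the same short distance at full, half and one-third sampling, and compare the total number of stops.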